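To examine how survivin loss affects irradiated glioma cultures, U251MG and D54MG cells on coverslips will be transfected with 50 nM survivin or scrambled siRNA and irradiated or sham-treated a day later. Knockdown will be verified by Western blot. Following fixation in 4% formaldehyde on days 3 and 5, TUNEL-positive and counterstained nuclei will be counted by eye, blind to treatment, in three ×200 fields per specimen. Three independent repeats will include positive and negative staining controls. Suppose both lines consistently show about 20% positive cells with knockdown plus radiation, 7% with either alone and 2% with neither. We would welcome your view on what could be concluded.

I'd first work out what the two treatments should give if they acted independently. Each adds about 5 percentage points to a 2% background, so together they should give roughly 12%. The observed 20% is about 8 points higher. Put another way, radiation adds 5 points in control cells and 13 after knockdown.

Could counting by eye produce that? Observers do set different thresholds for faint nuclei, so the absolute percentages might shift with the counter. But a blinded observer applies much the same threshold to every group, guided by the staining controls. To remove the excess, about two in five positives in the combined group would have to be miscalls peculiar to that group, consistently across both lines and all repeats. I find that unlikely.

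Then I wonder whether TUNEL is simply labelling radiation-induced breaks. At usual experimental doses, these are far fewer than the breaks in apoptotic DNA fragmentation, and most are repaired well before day 3. Strong nuclear staining at these times is much more likely to mark dying cells, although it cannot distinguish primary apoptosis from death following failed mitosis or some necrosis.

I also consider that dead cells detach from coverslips, so these percentages are snapshots of the attached population. That probably understates death, particularly in the worst-affected group. Creating a false excess would require substantially greater loss of dying cells from the single-treatment groups, and I see no reason to expect that.

With knockdown verified, I would conclude that survivin siRNA increases radiation-associated cell death, consistent with apoptosis, in both U251MG and D54MG, and that the combined effect on TUNEL positivity is greater than additive at the doses and times tested. A further claim of reduced long-term reproductive survival would need a clonogenic assay.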